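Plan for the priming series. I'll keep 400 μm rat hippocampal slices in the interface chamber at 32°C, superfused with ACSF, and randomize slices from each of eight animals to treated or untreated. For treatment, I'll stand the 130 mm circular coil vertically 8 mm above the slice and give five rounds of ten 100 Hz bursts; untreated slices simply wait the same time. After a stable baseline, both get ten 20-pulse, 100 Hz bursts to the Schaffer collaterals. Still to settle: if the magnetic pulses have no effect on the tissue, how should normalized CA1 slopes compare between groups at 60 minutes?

A false priming effect would have to come from something that accompanies treatment but is absent during simple waiting. Randomization balances animals and slice quality, the matched wait balances slice age, and normalization removes differences in starting response. None of these tests the presence or operation of the coil itself.

Positioning is the first candidate. An interface slice depends on warm, humid, oxygenated gas, and a nearby object could disturb that supply or shed condensation. However, a vertical coil presents only its rim, sits 8 mm away and touches neither tissue nor fluid. To change potentiation an hour after induction, it would have to cause appreciable drying, hypoxia or mechanical injury. That is unlikely with the chamber's gas flow maintained, and such damage would usually show as small or drifting responses before induction.

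Heat from the working coil is the second candidate, because a temporary warming could pass before the baseline and go unnoticed. It would probably take a sustained change of a degree or two at the slice to matter. The coil may warm, but it delivers brief bursts across an air gap, its heat mostly rises away from the tissue, and the slice is coupled to flowing ACSF at 32°C. A lasting effect by this route is therefore unlikely too. A temperature reading at the slice position during one run would confirm this cheaply.

If the pulses have no effect on the tissue, the two groups should show essentially the same long-term potentiation at 60 minutes. Both receive the same strong electrical induction, so normalized CA1 slopes should lie above baseline in each, at roughly 130–170% depending on the preparation, with no systematic difference between treated and untreated slices.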